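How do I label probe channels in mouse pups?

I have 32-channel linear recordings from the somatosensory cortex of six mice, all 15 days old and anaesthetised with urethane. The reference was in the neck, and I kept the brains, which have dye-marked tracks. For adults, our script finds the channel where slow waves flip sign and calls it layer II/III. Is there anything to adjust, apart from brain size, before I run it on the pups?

Best answer: Take your labels from the tracks until you have calibrated the flip for this age. Its position depends on which synaptic currents dominate, and that changes during development.

In rat hindlimb cortex under urethane, adult delta reverses near 400 µm and peaks in layer V. At days 14–16 it reverses gradually around 750–900 µm, in layers IV–V, and is most negative in layer VI. The layers are already about adult thickness, but the middle-layer sinks are weak. If mice behave similarly, your script will label middle layers as superficial, and no size correction will rescue it. Those rat figures rest on few animals and aren't established for mice, so measure your own:

1. Align each recording to the pia and calculate mean squared voltage at 0.5–3 Hz per channel.
2. Find the trough, checking that simultaneous waves have opposite signs above and below it.
3. Divide histological depths by √(section area after processing/area before), and see which layer contains the trough.
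4. Report the median depth and spread across mice.

If a pup has no convincing reversal, rely on its histology alone.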